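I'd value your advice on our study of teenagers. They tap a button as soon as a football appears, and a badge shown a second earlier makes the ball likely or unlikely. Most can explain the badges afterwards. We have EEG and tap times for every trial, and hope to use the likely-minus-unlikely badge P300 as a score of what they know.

That score may miss teenagers who know the badges but rarely prepare. Within each person, pair likely and unlikely trials with tap times within 5, 10 and then 15 ms, and recompute the amplitude difference. Then, using likely trials alone, compare the fastest third with the slowest.

If pairing erases the effect and the speed split reproduces it, treat the P300 as badge use and test knowledge by forced choice. Survival at every tolerance suggests sensitivity beyond speed. Results differ across laboratories, so verify this with both comparisons.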